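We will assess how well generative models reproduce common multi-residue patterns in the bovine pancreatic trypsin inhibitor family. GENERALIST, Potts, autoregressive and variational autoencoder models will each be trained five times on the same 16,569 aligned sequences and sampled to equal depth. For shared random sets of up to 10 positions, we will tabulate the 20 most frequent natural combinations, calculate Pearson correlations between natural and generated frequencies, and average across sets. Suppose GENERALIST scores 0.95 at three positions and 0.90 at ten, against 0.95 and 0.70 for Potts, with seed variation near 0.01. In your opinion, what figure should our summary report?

Restricting the score to the 20 most frequent combinations leaves rare ones untested, which would matter for a claim about the whole sequence distribution. Your question concerns common patterns, however, so the cutoff fits it, and rare ten-position combinations would have counts too low to estimate reliably anyway. All models share the same position sets, natural combinations and sampling depth, and the 0.20 gap at ten positions is about twenty times the seed variation.

Report that GENERALIST reproduces the frequencies of the 20 commonest combinations with a mean Pearson correlation of 0.90 at ten positions, against 0.70 for Potts, with both scoring 0.95 at three positions and seed variation near 0.01.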